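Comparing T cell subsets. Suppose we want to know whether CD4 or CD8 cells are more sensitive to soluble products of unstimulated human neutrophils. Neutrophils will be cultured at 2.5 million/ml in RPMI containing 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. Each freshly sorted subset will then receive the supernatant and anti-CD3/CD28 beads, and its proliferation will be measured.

The usual first move is to confirm arginase activity in one harvest and compare percent suppression. Yet 24-hour supernatant boosts fresh T cell proliferation despite substantial arginase activity. Arginine depletion brings suppression at 48 hours and abolishes proliferation at 72. Therefore, harvest at 30 minutes and 24, 48 and 72 hours, with and without the arginase inhibitor nor-NOHA (1 mM) from the start. Blocking arginase reveals a boost in both subsets. Include unconditioned and inhibitor-only media for each subset, and compare CD4 with CD8 separately for stimulation and suppression at each harvest.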